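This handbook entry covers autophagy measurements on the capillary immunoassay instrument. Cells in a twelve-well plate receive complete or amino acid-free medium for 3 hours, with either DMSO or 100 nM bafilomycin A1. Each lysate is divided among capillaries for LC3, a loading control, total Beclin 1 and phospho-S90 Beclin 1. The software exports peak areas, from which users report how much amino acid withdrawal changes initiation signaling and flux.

1. Divide each phospho-S90 peak area by the matching total Beclin 1 area to obtain P. This corrects for protein abundance.

2. Report signaling as P(starved)/P(fed) from DMSO wells only. This choice matters most, because bafilomycin at this dose induces S90 phosphorylation in fed cells. A treated reference can therefore shrink the apparent response, whichever instrument reads the lysate.

3. List P(fed with bafilomycin)/P(fed with DMSO) separately. The drug's effect is poorly quantified, so you need your own value.

4. Include extra fed wells given 5 mM N-acetylcysteine 1 hour before drug or DMSO. Loss of the induced peak points to reactive oxygen species, a likely but lightly tested cause. Exclude these wells from other calculations, since antioxidants may change autophagy.

5. Obtain flux in each medium by subtracting loading-normalized LC3-II without drug from that with drug. The difference estimates what lysosomes would have degraded.

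6. Shorten the exposure if the drug raises P about as much as starvation does. You want LC3-II accumulation with little added phosphorylation.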